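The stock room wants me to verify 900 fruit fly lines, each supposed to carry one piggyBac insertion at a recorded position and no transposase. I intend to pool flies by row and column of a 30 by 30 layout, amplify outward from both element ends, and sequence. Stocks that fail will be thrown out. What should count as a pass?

Demanding both junctions and typical counts could condemn good stocks. In maize Mutator libraries, about a quarter of sites are one-ended and abundance spans several-hundredfold, yet insertions seen in both pools usually agree within twofold.

I can't assume piggyBac matches, so I'll measure our end bias and provisionally pass either end appearing in just the expected row and column. I'll test about 20 one-ended or weak calls beside 20 strong ones by locus-specific PCR, using several flies each. If they confirm equally well, those stocks pass. Otherwise, each gets its own PCR before I discard anything.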